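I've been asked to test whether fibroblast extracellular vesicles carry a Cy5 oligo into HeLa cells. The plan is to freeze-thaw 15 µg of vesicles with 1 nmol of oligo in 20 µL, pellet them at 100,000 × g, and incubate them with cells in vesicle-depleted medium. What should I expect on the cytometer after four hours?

Competition from serum vesicles is the obvious worry, but the depleted medium covers that. I'm less easy about measuring only what survives a separation, since anything lost there reads as something that never existed. In worm extracts, a gentle clearing spin removes membrane-bound protein, so a protein that has merely moved can look depleted.

I would be keeping the pellet instead, but still trusting one fraction. I expect almost dark cells, even if the carrier works.

At this scale, one ultracentrifugation can remove nearly all vesicle-associated oligo signal. Poor vesicle recovery is probably responsible, although cargo may also escape. Having no proof of recovery, I'll put the entire loading mixture on the cells, in a final 250 µL. Control wells will get the full 1 nmol without vesicles, making both 4 µM. After washing the cells, I'll report the difference in fluorescence.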